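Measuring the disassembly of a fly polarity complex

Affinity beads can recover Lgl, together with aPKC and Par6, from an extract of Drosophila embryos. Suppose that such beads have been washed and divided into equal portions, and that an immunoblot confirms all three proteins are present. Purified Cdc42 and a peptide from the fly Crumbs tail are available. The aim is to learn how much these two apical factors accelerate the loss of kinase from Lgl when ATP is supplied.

The first task is to rebuild the state on which the factors act. Stalled aPKC probably holds ADP, whose slow exit Cdc42 and Crumbs appear to hasten. Isolation seems to leave most kinase sites vacant. ATP added directly can then dismantle most complexes within minutes, leaving little acceleration to detect.

Therefore equilibrate the beads with 10 µM ADP and 10 mM MgCl2 in Tris-buffered saline, initially trying 10–15 minutes without washing afterward. At 16 °C, remove a starting sample, then add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, immediately followed by 100 µM ATP. Collect beads at intervals over 15 minutes. Express aPKC/Lgl as a fraction of its starting value, and compare the early slope with that of loaded beads given only ATP.

The vacant site is an inference from kinetics, so test the embryo material itself. ADP should sharply slow release by ATP alone, and the two factors should reverse this. The treatment helps only where ADP departure is the regulated, rate-limiting step.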